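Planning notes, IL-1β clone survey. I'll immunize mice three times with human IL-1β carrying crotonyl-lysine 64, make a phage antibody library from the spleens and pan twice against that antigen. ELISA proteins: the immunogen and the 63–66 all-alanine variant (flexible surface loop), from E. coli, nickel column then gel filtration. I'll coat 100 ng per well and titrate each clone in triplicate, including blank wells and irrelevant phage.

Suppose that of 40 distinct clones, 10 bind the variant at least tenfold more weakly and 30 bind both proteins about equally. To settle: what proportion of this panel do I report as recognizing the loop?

Your assignment depends on the four alanines changing the protein only locally. If they disrupted the fold, antibodies against distant conformational epitopes could lose binding and be counted as loop binders. That would take a substantial structural change, though, and a flexible surface loop is where the IL-1β fold should best tolerate substitutions. Gel filtration removes gross aggregates, and 30 clones binding both proteins equally argues against general misfolding or poor coating of the variant. Some of those could recognize linear epitopes, but widespread damage would be unlikely to leave three-quarters of the panel untouched and the rest down at least tenfold, with nothing between.

The variant also loses the crotonyl group along with lysine 64. Your ten clones may therefore depend on the modification, the neighbouring side chains or both. All of these belong to the loop as you presented it to the mice, so this doesn't change the count. You would need unmodified IL-1β as a third antigen only to claim crotonyl specificity or recognition of the natural loop.

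Finally, an antibody could overlap the loop while drawing little binding energy from it, and so fall among the 30. That is a limit of mutational mapping, best handled by stating your criterion. With full titrations and such a clean separation, there is no sign of a sizeable borderline group.

I'd report 25%, worded as: "Ten of 40 distinct clones recognized the 63–66 loop of crotonyl-K64 IL-1β, as defined by at least tenfold weaker binding to the alanine variant." That figure describes this panel after two rounds of panning, and needn't equal the frequency in the mice's original response.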